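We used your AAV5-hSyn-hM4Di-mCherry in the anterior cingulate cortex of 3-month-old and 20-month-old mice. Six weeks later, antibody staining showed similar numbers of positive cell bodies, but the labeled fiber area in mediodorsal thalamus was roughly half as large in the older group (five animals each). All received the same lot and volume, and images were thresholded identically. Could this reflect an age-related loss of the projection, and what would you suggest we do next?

It could, but I'd first suspect less label per axon. The mCherry is fused to hM4Di, so intact axons carrying little receptor can go undetected even with antibody staining. Lower expression or transport in older mice could push thin fibers below a fixed threshold while somas still count as positive. Different layer coverage is also possible, since thalamic projections arise from layers 5 and 6.

In your existing sections, compare unsaturated soma intensity and deep-layer cell counts, then remeasure fibers as traced length across several thresholds. Correct for lipofuscin, which raises background with age. Dimmer somas and a shrinking gap would point to labeling. Equally bright somas don't rule out poorer transport, so also stain any matched mCherry-only controls from both ages.

If the gap persists, count boutons with a synaptophysin reporter plus an unfused axon fill, normalized to labeled deep-layer neurons, in about eight mice per age. Fewer boutons, backed by reduced retrograde labeling from mediodorsal thalamus, would support real loss. Before comparing behavior, confirm that hM4Di inhibits comparably at both ages.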